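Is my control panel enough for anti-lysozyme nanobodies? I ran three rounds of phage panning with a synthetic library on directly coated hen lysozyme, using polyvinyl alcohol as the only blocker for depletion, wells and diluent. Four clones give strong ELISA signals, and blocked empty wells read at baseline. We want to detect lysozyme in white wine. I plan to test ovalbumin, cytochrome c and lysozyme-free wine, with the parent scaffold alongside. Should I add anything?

Your panel is fine as planned. An extra control becomes a priority when the blocker contains a structural relative of the target. Milk, for example, contains α-lactalbumin, which shares lysozyme's fold. Clones that bind both equally well can survive depletion on milk, so anyone panning that way should titrate the purified relative. Your only blocker was polyvinyl alcohol, a synthetic polymer, so it brought no such protein into the selection. Go ahead, using ovalbumin to check general stickiness, cytochrome c to check charge-driven binding, and the blank wine to check sample interference.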